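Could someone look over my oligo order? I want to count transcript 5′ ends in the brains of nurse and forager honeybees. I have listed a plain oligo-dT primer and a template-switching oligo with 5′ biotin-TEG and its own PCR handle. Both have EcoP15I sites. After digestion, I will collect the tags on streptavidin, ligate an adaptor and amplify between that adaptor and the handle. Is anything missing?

Best answer: Your plain oligo-dT primer stands out, because it can give rise to junk inserts containing its own sequence. Add 5′ biotin-TEG to suppress them, and keep it on the switching oligo too.

The beads will then collect poly(A) ends as well, but those lack your switching oligo's handle and should not multiply exponentially. This would fail if the oligos shared a handle or if beads alone selected the 5′ ends.

Support is limited and qualitative, so check what fraction of raw pilot reads match the primer in either orientation.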